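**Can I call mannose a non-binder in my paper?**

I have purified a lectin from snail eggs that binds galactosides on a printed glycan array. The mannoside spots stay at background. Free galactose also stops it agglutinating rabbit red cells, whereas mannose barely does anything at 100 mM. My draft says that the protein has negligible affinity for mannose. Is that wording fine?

**Best answer:** Not yet, because both tests can miss the same site. Array sugars are usually attached through the anomeric carbon, so they cannot enter a pocket that buries that position. Inhibition only probes sites that grip the red cells. Mannose could occupy a separate pocket as tightly as galactose occupies its own.

Run isothermal titration calorimetry with each free sugar, subtract sugar-into-buffer heats, and compare dissociation constants. Repeat any flat titration at another temperature. Until then, write that immobilised mannosides were not bound, mannose competed poorly, and its solution affinity is undetermined.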